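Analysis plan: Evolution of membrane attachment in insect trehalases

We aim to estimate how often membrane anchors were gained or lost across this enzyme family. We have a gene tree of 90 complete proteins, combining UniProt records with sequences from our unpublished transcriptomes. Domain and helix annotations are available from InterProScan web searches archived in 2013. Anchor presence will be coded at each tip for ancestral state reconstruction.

Tip states will be recalculated before any reconstruction. The archived searches may have skipped helix prediction for exact UniProt matches, reportedly owing to a license restriction, while processing unpublished sequences normally. Using them could turn database membership into apparent evolutionary gains and losses.

We will analyze all 90 unmodified proteins with standalone TMHMM, using SignalP to distinguish cleaved leaders from anchors. A tip will be coded "anchor absent" only after a completed run finds none. Any archived negative that cannot be retested will enter the reconstruction as missing data.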